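A chemist would naturally assume that the iron in a nanoparticle suspension is in the nanoparticles. But warm citric acid, added as a stabilizer, can eat into them, leaving dissolved iron and tiny fragments that barely heat in an alternating magnetic field. An iron assay includes everything, and so overstates the working material.

A virologist dyeing virus-like particles makes a similar assumption. Yet cell vesicles that purify alongside them can capture nearly all the dye, probably because their surface proteins differ. The tube glows while most of the intended particles stay dim. Neither bulk measurement can say who supplied the signal.

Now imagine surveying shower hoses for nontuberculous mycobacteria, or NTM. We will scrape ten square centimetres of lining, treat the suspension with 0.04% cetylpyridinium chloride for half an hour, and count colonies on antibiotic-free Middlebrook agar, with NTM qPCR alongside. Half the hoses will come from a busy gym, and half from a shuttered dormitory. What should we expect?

A colony tally is just as indifferent to its contributors. When a treatment kills only a proportion of unwanted organisms, a bigger starting crowd leaves more to be counted. Those survivors correspond to the dissolved iron and the vesicles. I would expect higher counts from the dormitory, and suspect that they overstate recovered NTM most there.

Biofilm needs its own check, but in tap water this method can lose selectivity badly. Confirmed NTM may fall below one isolate in ten in stagnant, high-background first draws, compared with three quarters or more at cleaner taps. The qPCR can be high too, without telling you what grew.

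Run heterotrophic plate counts, which are the better warning. Then identify a random tenth or more of each hose's colonies by MALDI-TOF, and scale its count by the NTM share. Unlike stray iron, competitors can also hide the target, so where the adjusted count is low and qPCR is high, report both and flag the culture as compromised.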